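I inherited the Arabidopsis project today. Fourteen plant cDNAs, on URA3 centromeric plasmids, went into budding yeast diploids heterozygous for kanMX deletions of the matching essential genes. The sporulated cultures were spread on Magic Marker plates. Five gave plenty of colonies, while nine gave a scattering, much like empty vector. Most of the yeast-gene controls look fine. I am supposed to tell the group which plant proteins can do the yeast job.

Colonies on these plates come from rescued haploids plus background, so a feeble rescue could disappear into that scattering. Plating can lose around a third of true replacements, and sometimes yeast's own gene. My healthy controls prove only that vigorous rescue shows up.

So I need tetrads from all nine, alongside native and empty vectors. The five positives need a plasmid-dependence check.

I will dissect twenty tetrads each on YPD, give them a week, and add more until about fifteen wild-type spores carry the plasmid. Any third or tiny survivor counts if it resists G418, grows without uracil, and dies on 5-FOA. If those recur, the cDNA complements, partially if they stay smaller than native-rescued colonies.

I can write "does not complement" only when none appear and the native gene rescues, and even then expression could be to blame. A native failure in tetrads, or living empty-vector deletion spores, means unresolved.

That one-third figure is shaky, and other labs' experience varies. I will keep plating and dissection in separate columns to see whether it holds here.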